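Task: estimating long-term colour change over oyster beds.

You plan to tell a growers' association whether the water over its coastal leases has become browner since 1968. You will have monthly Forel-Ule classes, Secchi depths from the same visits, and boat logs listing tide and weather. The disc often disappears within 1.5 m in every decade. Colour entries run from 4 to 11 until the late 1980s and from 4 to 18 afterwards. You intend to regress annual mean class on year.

The early ceiling of 11, in water that murky, is the thing to notice. It is exactly where the blue-to-green Forel set ends and the yellowish-to-brown Ule set, classes 12-21, takes over. Every entry passes a range check, yet your regression could report a change of method as browning.

Possible causes: Crews may rarely have used the Ule set, or the murky water may really have been greener. The readings cannot distinguish these, and evidence on such gaps is thin.

Check: Discard values outside 1-21. For each year, count visits with a Secchi depth of 2 m or less, then how many of those reached class 12. Mark when high classes become regular, ignoring isolated ones. Look for equipment records, since logs of tide and weather cannot show that the kit stayed the same.

Action: Unless records settle which sets were used, tell the growers that browning across that date is unresolved. Give them the Secchi trend as a measure of clarity only, after checking for whole-metre rounding, which can hide change in such water.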